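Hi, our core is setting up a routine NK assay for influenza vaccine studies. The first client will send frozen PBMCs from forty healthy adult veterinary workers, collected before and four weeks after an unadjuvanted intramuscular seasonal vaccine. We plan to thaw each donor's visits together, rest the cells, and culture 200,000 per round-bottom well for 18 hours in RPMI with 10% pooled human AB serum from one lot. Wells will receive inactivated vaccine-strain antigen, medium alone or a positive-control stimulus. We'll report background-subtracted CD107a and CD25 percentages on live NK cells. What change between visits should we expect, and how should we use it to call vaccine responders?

The expected change depends on which effects of vaccination actually reach the well. Inactivated influenza antigen activates NK cells largely indirectly, through IgG complexes engaging CD16, IL-2 from memory T cells, and cytokines from accessory cells.

The main effect of an unadjuvanted intramuscular vaccine is a rise in antibody, but washed PBMCs leave the donor's plasma behind. Pooled adult AB serum almost certainly contains influenza-reactive IgG, so both visits receive the same antibody stimulus. Antigen may therefore induce clear CD107a responses at both visits, and subtracting medium alone will not remove that shared component. Antibody made in the well is unlikely to restore the difference, since plasmablasts have subsided by four weeks and 18 hours is too short for memory B cells to contribute much.

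The donor's T cells are retained, and more IL-2 could increase NK activation, particularly CD25. However, healthy adults already have influenza memory, and this type of vaccine usually boosts T cells only modestly. Changes in intrinsic NK responsiveness are possible, but cannot be assumed to be large or consistent. Paired thawing and a single serum lot limit technical variation without restoring the missing signal, while the positive control shows only that the cells can respond.

The expectation is therefore little change in CD107a and at most a modest, variable rise in CD25, though findings on post-vaccination changes in fixed serum are mixed across labs. Calling responders from these differences would carry a high risk of labelling people with good antibody responses as nonresponders, so the assay should not be used that way as designed. The core should request serum from both visits and replace the pool with heat-inactivated, visit-matched autologous serum at a fixed, nonsaturating concentration. The paired change can then be reported as a continuous measure of NK activation, with vaccine responders defined by conventional haemagglutination-inhibition seroconversion in those same sera.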